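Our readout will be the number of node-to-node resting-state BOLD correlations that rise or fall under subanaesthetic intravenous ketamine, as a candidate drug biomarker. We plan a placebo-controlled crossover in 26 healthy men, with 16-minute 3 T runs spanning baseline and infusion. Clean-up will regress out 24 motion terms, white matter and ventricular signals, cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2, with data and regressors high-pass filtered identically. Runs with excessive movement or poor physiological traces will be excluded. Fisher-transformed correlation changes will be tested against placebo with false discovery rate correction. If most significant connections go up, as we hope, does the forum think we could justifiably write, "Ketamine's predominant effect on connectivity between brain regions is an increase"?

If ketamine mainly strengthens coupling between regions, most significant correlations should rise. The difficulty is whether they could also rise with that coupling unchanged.

They could, if the drug adds shared noise that your clean-up leaves behind. Ketamine affects movement, breathing and the heartbeat, and your regressors capture those effects only as far as the images follow the modelled waveforms. Localised pulsation or complex motion artefacts may survive in runs that pass every exclusion. Your ketamine data would then be less clean than your placebo data, and the contrast would register the difference as connectivity.

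Whether this is enough to overturn a majority is something only experiment can tell, and the evidence so far is limited. It can be: a predominance of increases under ketamine with your kind of regression may turn into a predominance of decreases when noise identified by spatial independent component analysis (ICA) is removed. Which picture is nearer the neural truth remains a judgement, because ICA can overclean.

I would therefore withhold the sentence. Run the crossover, classify each run's components from their maps, time courses and spectra, and regress out the noise ones together with your existing terms. Set the resulting counts against those from your current pipeline, using a matched set of phase-randomised regressors to test whether model size alone is responsible for any gap. You can describe BOLD connectivity as predominantly increased if that holds both ways. If it does not, state each direction with the processing that produced it.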